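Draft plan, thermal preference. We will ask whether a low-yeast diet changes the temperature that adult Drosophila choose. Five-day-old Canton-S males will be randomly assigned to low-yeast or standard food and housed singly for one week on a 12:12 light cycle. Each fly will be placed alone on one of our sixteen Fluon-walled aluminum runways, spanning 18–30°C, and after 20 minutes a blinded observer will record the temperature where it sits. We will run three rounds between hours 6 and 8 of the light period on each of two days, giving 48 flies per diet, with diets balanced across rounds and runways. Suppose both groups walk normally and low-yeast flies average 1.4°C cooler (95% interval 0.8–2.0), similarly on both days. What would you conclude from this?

The estimated shift is 1.4°C on a 12°C gradient, with an interval well clear of zero and agreement across both days. Flies were randomized, housed singly and tested alone, so the 48 per diet are independent animals, without shared vials or clustering inflating the precision.

I first wonder whether the groups met different testing conditions. Preferred temperature changes over the day, but testing is confined to a two-hour window and diets are balanced across rounds. Balancing across runways likewise spreads calibration errors, lighting and residual odors over both groups. Blinding makes biased reading of positions unlikely.

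A more specific worry is that cold slows flies, so weakened animals might collect at the cool end without choosing it. Both groups walk normally, however, and 18°C is far too warm to immobilize them. Fluon keeps them on the aluminum, so neither group should be escaping the floor temperature by climbing. Body size was largely fixed before the diets began, and such small animals equilibrate quickly anyway.

Relative humidity will tend to be higher at the cool end, and a thirstier group could favor it. But both groups have been on moist food, the test lasts only twenty minutes, and nothing given suggests dehydration. This is a remote alternative and does not displace the direct reading. A single position per fly is noisy, but that noise is already reflected in the interval.

Reducing yeast lowers protein, sterols, vitamins and possibly calories together, and may alter how much the flies eat. These are parts or consequences of the treatment, so they limit what I can say about mechanism without undermining the comparison.

I would conclude that a week of low-yeast food makes these Canton-S males choose cooler temperatures at this time of day, by about 1.4°C and plausibly by 0.8 to 2.0°C. I am confident in the direction and would report it without further controls, leaving open which nutrient is responsible and whether the shift serves to save energy.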